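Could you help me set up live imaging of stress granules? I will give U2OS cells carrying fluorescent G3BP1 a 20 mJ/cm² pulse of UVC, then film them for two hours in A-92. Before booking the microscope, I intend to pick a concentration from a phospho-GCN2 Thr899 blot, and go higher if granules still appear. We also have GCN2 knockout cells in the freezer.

Build the pilot around phospho-eIF2α Ser51. About 5 µM A-92 blocks its UVC-induced rise in U2OS cells with little loss of Thr899 signal, which a trace of kinase activity might sustain. At 20 µM, the compound raises phospho-eIF2α without any irradiation. Other groups' experience is mixed, so confirm the pattern in your reporter line.

1. Treat irradiated and mock-irradiated dishes for two hours with vehicle or five doubling concentrations starting at 1.25 µM. Thaw the knockout and include it to establish GCN2 dependence.
2. Probe both phosphosites and both total proteins.
3. Normalise phospho-eIF2α to total eIF2α, then rescale so that mock-irradiated vehicle is zero and irradiated vehicle is one.
4. See whether Thr899 tracks that score. If it does, either readout will serve.

Don't increase the dose just because granules remain, since UVC induces some even in cells lacking GCN2. Film first at the lowest concentration that scores near zero and leaves phospho-eIF2α unchanged in mock-irradiated dishes, however dark its Thr899 band.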